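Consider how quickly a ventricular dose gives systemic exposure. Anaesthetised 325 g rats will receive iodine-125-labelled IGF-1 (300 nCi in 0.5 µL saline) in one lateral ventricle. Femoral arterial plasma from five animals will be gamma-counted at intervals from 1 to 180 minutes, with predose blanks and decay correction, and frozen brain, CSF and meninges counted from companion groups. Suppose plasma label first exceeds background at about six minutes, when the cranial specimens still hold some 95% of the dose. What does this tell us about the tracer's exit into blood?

Picture a labelled molecule just after your injection. Half a microlitre barely disturbs the ventricle, so it spends its first minutes drifting with CSF towards the cisterns, mostly still intact. Only on reaching venous or lymphatic drainage does it have a ready route into blood.

Could it arrive early and be removed before you sample it? Once in venous blood, it reaches the femoral artery within seconds, before passing through liver or kidney. It also meets binding proteins that prolong its stay, and even free IGF-1 lasts for minutes. Hiding substantial entry would require almost immediate removal. Your cranial counts independently argue against that, since only about 5% of the dose is unaccounted for.

A trickle could still escape detection. Roughly, 1% of your dose in 12 mL of plasma gives only 55 disintegrations per minute per 100 µL, so six minutes partly reflects counting sensitivity.

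You can conclude that exit into blood is initially slow, with a real lag consistent with CSF transit and little systemic exposure in the first six minutes. Report that time as the first detectable appearance of label, since traces may arrive sooner and later counts may include metabolites.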